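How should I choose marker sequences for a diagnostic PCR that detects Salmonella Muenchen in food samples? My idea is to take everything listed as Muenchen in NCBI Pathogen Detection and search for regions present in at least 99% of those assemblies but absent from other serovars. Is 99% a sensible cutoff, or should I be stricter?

Filtering on the stored serovar is the usual start, but it can make either cutoff reject a good marker. About a twentieth of those genomes come back as something else, generally Valdosta, when you run SeqSero2 on the assemblies, even though NCBI uses SeqSero2 too. A marker missing from all of them would reach only about 95%.

Retype your targets locally, and check the background set too, since nobody can yet say whether other serovars shift. Screen conflicts for mixed samples, and compare antigen gene and genome trees before renaming them. Run your first marker search with the disputed genomes held out of both sets.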